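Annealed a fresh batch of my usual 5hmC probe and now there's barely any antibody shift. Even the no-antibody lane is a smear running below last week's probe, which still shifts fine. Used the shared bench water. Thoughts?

My best bet is nuclease from the bench water, since a smear below intact probe suggests degradation. Failed annealing comes next, especially if you left out salt, although that usually gives a discrete band.

Run both batches and the stock oligos on a 15 to 20% urea gel.

1. If only the new batch smears, remake it with fresh nuclease-free water in 10 mM Tris pH 8, 50 mM NaCl and 1 mM EDTA, which inhibits most DNases.
2. If it is full length, reanneal equimolar strands in that buffer, cooling from 95°C over an hour.
3. If the stocks smear too, use an untouched aliquot or reorder.

I'd remake it while the gel runs, and keep that water away from last week's probe.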